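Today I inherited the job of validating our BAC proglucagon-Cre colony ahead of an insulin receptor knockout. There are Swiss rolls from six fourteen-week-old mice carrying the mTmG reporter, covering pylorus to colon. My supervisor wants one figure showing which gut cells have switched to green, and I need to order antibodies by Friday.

My order has to cover the villus cores, because this Cre also marks hormone-negative mesenchymal cells that turn up there postnatally. Chromogranin A, HuC/D and CD45 would leave them nameless. I will buy antibodies to GLP-1, vimentin and α-smooth muscle actin, since either mesenchymal marker alone misses some. The figure will give lamina propria and epithelium equal standing, with green cells classified by location, shape and hormone across many villi. Stromal deletion can apparently produce a phenotype, although the evidence concerns only a tumour suppressor, so I will check our receptor's expression and recombination in isolated stroma.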